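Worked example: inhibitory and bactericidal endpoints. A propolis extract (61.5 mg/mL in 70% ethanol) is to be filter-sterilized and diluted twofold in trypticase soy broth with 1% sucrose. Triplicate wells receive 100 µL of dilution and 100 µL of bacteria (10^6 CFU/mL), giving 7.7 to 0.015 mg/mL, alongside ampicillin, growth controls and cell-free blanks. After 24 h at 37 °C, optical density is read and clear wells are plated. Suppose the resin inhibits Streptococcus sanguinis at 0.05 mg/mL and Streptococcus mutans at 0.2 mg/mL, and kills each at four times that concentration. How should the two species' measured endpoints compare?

The twofold series includes 0.96, 0.48, 0.24, 0.12, 0.06 and 0.03 mg/mL, and each endpoint is read at the lowest concentration reaching the true threshold. Killing requires 0.2 mg/mL for S. sanguinis and 0.8 mg/mL for S. mutans.

Might the ethanol contribute? The top well contains nearly 9%, but the solvent is diluted with the resin, leaving about 1.1% at 0.96 mg/mL and 0.3% at 0.24 mg/mL, too little to shift these endpoints.

The minimum inhibitory and bactericidal concentrations should therefore be **0.06 and 0.24 mg/mL for S. sanguinis, and 0.24 and 0.96 mg/mL for S. mutans**, which needs four times as much for either effect.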